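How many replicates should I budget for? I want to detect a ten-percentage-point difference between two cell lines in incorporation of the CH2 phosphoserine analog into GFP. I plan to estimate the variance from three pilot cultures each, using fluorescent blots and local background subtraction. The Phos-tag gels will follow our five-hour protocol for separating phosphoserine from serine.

Best answer: Your calculation will inherit a measurement developed for different analytes. Replication averages out scatter, but if an assay consistently misses part of its target, more repeats only make the wrong value more precise. Your target is the analog band. If it broadens, background subtraction can remove real signal, understating incorporation and distorting the variance you use to size the experiment.

That is a real risk at five hours. Contrary to expectations from its pKa, the analog form can sit far above both phosphoserine and serine, and runs that separate those two can leave it diffuse. The reason is unknown and the evidence limited, so confirm it with standards of all three.

Fix the timing before the pilot. Start from an 8% gel, 25 mA and 100–120 minutes, and select the briefest run giving a compact, isolated analog band. Allow the other forms to merge, blot the complete resolving gel, and verify that the high band needs added analog. Then calculate upper / (upper + lower) for each pilot culture, and base your replicate number on the spread of those values.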